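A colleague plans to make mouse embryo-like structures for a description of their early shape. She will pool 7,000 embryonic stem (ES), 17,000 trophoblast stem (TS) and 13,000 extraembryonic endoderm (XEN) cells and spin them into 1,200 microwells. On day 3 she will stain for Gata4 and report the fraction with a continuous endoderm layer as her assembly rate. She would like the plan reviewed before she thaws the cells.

Her 13,000 XEN cells work out to about eleven per microwell. At around that level, XEN can enclose the ES cluster and block its contact with TS. Gata4 alone would count such a structure as a success, since its coat is continuous.

She should cut XEN to 5,000–6,000 cells, or four to five per microwell, and leave ES and TS as they are. She should also add Oct4 for ES and Tfap2c for TS, and count an assembly only when single ES and TS compartments touch inside one XEN monolayer.

How often exclusion occurs at a given dose isn't established, and findings are mixed across labs. She can check her lines by seeding five and ten XEN per microwell with the other cells unchanged. Three repeats, with about 100 structures per dose on days 1 and 3, should be scored for exclusion, coverage and correct form.

I recommend going ahead at the lower dose, and raising it only if that comparison shows a consistent gain in correct structures without more exclusion.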